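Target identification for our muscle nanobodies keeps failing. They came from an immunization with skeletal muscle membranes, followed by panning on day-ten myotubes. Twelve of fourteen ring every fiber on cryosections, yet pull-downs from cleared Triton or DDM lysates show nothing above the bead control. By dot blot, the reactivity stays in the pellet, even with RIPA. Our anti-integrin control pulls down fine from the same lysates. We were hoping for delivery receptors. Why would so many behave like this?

My bet is that they bind basement membrane, such as laminin, collagen IV or perlecan. It rings every fiber, resists RIPA, contaminates membrane preparations and accumulates in myotube cultures, so both immunization and panning would favor it. Your targets are probably leaving with the pellet.

1. Stain decellularized myotube cultures alongside live dissociated cells. Signal on the leftover matrix supports this, whereas needing permeabilization suggests cytoskeleton.
2. Run ELISAs on laminin-211, collagens IV and VI, fibronectin and any culture coating.
3. For unresolved clones, use nanobody-directed peroxidase biotinylation on sections, followed by hot SDS extraction, streptavidin capture and mass spectrometry.

For delivery receptors, test the other two clones for uptake, then repan, recovering internalized phage after an acid wash. Deplete on decellularized myotube matrix in every round, including the first, since collagen alone lacks most matrix antigens. Check that recovery on cells overtakes recovery on matrix, because matrix binders also beat an irrelevant nanobody. Keep the twelve as possible anchors for extracellular payloads.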